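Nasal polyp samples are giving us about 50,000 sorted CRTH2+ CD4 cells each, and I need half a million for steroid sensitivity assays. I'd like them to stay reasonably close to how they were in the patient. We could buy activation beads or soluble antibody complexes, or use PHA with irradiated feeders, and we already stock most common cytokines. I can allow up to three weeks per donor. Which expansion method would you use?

I'd use anti-CD3/CD28 beads for one short stimulation, then expand in IL-2. You only need tenfold, which is realistic in 10 to 14 days.

- Plate 25,000 cells per round-bottom well at one bead per cell, in medium with 5% human AB serum and 50 to 100 IU/mL IL-2.
- Remove the beads on day three or four, then feed every two to three days, keeping cells around 0.5 to 1 million/mL.
- Aim for a million to cover losses, then rest for two days in about 10 IU/mL IL-2 and wash before assaying.

Leave out IL-4, IL-7, IL-15 and TSLP. IL-2 plus IL-4 can induce steroid resistance, as can strong STAT5 signalling, so keep the rest identical between donors and check that your medium contains no hydrocortisone.

Soluble complexes are a good alternative if bead removal costs too many cells. I'd reserve PHA (about 1 µg/mL) with irradiated feeders for donors that have barely grown by day seven, and analyse those separately, since restimulation adds selection.

Any expansion can shift steroid sensitivity. For the first few donors, spare 10,000 fresh cells for a miniature stimulation with vehicle or 100 nM dexamethasone, and compare IL-5 and IL-13 suppression after expansion. That is a better check than CRTH2, which falls with activation.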